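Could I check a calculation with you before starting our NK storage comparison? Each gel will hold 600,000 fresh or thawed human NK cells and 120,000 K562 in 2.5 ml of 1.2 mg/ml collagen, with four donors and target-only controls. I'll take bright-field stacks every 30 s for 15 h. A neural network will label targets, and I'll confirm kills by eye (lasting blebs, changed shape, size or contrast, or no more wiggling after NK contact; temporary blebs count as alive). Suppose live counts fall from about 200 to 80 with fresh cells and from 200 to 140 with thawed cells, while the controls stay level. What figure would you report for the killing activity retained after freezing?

A target counted alive at the start can remain alive, divide, leave the imaged volume or die. K562 cells migrate little in collagen, and level controls indicate that division, drift and spontaneous death produce no net change. The losses can therefore reasonably be assigned to NK cells.

At scoring, a dead target might look intact, or a stressed one might look dead. However, images every 30 s reveal whether blebs resolve and movement resumes, leaving mainly late deaths ambiguous. Erasing the difference would require about 60 miscalls in one condition. A handful is more plausible and would shift the result by only several percentage points.

The last step is converting counts into activity. Fresh cells kill 60% and thawed cells 30%, but live targets become scarcer as killing proceeds, so this endpoint ratio compresses the difference in rates. With equal NK densities and roughly steady, encounter-driven killing, survival is exponential. The fresh rate is −ln(80/200)/15 h, or 0.061 per hour, and the thawed rate is −ln(140/200)/15 h, or 0.024 per hour.

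The figure to report is their ratio, about 39% of the fresh killing rate retained, averaged over 15 h, with the 60% and 30% target losses given alongside.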